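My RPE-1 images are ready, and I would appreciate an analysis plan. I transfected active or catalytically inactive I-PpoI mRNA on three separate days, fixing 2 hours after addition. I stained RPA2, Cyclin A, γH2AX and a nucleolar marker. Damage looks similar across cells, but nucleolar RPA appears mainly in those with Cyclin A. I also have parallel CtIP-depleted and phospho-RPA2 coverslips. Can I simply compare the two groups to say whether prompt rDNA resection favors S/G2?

Yes, a direct comparison is appropriate. A single fixation becomes misleading when the nuclease has been acting for about 4 hours or longer, because G1 cells then acquire RPA too and the groups converge. You fixed at 2 hours, before that is expected, so analyze the images you have.

1. Outline nuclei and nucleoli with the same settings throughout, preferably with sample identities hidden.
2. Classify each nucleus as Cyclin A-positive, meaning S/G2, or Cyclin A-negative, meaning mostly G1. Do this without looking at RPA.
3. Identify damaged cells by nucleolar γH2AX. Measure its intensity in both classes to back up your impression that cutting is comparable.
4. Count RPA foci in the nucleolar interior and along the rim. Include cells without caps, because foci can come first, and do not count a cap alone as resection.
5. Choose the RPA positivity threshold from the inactive enzyme samples and apply it consistently.
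6. Within each class and transfection, divide the number of damaged cells above that threshold by the total number of damaged cells.
7. Subtract the G1 fraction from the S/G2 fraction for each day. Show all three pairs and give the mean difference with its confidence interval, treating transfections as the replicates.
8. Score the parallel coverslips in the same way. RPA that reflects resection should decline without CtIP and be accompanied by Ser4/Ser8 phosphorylation. Compare within the Cyclin A-positive class so that any shift in cell cycle distribution does not distort the knockdown result.

If the counts and controls bear out what you see, state that resection 2 hours after I-PpoI transfection occurs predominantly in S/G2. That answers your question about the prompt response, and you need no additional fixation times to support it.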